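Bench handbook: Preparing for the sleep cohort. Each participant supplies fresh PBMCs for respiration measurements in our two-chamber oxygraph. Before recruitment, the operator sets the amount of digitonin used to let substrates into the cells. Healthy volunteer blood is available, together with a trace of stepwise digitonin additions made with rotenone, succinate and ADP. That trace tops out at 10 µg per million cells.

1. Try 2, 3, 4, 5 and 6 µg per million healthy cells in separate runs, because the top of the biphasic titration is an overdose.
2. Supply pyruvate, malate, ADP, glutamate and succinate to measure phosphorylating capacity (P), then titrate FCCP for uncoupled capacity (E). Excess digitonin shows first in E.
3. Subtract respiration remaining after rotenone and antimycin A, to remove background.
4. Adopt the dose where E and P match and both are high. Too little leaves P low, while a large excess lowers both, so agreement alone is insufficient.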